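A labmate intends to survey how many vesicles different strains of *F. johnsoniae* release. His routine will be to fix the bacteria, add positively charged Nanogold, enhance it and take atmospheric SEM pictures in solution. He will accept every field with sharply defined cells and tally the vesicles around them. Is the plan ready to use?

His tally could make a heavy shedder look like a poor one, because gold leaves released vesicles indistinct even beside sharply defined cells. They become countable with the complete modified NCMIR counterstain. After enhancement, working in a fume hood and rinsing between treatments, he should apply osmium tetroxide with ferricyanide, thiocarbohydrazide, osmium again, overnight uranyl acetate and finally lead citrate. Before trusting low numbers, he should view a vesicle-rich strain with and without those steps. The survey should go ahead once the counterstain is included.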